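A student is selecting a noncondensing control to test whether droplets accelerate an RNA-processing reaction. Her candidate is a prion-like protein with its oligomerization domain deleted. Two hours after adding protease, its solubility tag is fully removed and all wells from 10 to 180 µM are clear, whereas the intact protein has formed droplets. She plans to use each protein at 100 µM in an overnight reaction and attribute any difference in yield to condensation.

1. The usual approach is to accept clear wells after digestion as being below threshold. Why does that fail here?

Weak prion-like constructs can look soluble for 10–12 hours before forming droplets, probably owing to slow nucleation. Her images do not bound the threshold, and her control might condense partway through the reaction.

2. What should she measure first?

She should concentrate the tagged deletion construct and titrate it to 300 µM or more if feasible, in reaction buffer, alongside intact protein. After adding protease, she should seal immediately, hold the reaction temperature, and verify cleavage separately. Both series need scoring at a shared time of at least 12 hours. The highest clear and lowest droplet-containing concentrations bracket each apparent threshold, provided the objects are round droplets rather than aggregates.

3. When is 100 µM an acceptable control?

It must lie below that late bracket and stay clear, with RNA present, for the entire reaction. Twelve hours is not a proven endpoint, so she should reimage at 24 hours and wait longer if the bracket moves downward.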